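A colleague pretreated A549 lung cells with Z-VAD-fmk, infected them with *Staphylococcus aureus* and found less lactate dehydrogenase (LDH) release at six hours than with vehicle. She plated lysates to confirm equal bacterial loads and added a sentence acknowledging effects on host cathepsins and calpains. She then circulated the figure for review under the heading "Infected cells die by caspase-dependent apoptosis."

Change the heading to "Z-VAD-fmk reduces LDH release," and state that the drug also inhibits bacterial staphopain A. This protease itself promotes apoptosis-like epithelial death. The caveat about host enzymes overlooks it, and so does plating, since early bacterial growth does not require it. Inhibition is established with purified enzyme, and its importance inside cells is unknown.

Before restoring the claim, compare drug with vehicle across wild-type, staphopain A-deficient and complemented infections, continuing until the mutant lyses cells. Test caspase knockouts too, because losing protection in the mutant could also mean that caspases act downstream.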